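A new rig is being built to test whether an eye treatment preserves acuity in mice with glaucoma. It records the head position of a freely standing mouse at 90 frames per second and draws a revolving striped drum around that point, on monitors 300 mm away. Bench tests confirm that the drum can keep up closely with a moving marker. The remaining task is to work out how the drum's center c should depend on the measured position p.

Unlike the marker, a mouse can see the drum that it moves, which closes a feedback loop. A sudden shift swells the stripes on one side like an approaching threat, and the resulting flinch commands another shift.

As an illustrative model, let a shift of s per frame provoke a flinch of size ks. With c = p, a jump a produces successive jumps ka, k²a and so on. Agitation persists whenever k is at least 1, even with perfect tracking.

Now let c be the mean of the last N positions. Subtracting consecutive means gives c[t] − c[t−1] = (p[t] − p[t−N])/N. An isolated jump thus moves the drum only a/N per frame, and flinches die away when k/N is below 1. A speed-adaptive filter defeats this by smoothing least during the jump.

The loop is known only qualitatively and k is unmeasured, so N must be found with live mice. Begin at 60 frames, record p and c, and raise N until the back-and-forth bouts end. Use that value in every treatment group, without filtering rotation or scored head angles. Trailing by 9 mm briefly changes spatial frequency by only about 9/300, or 3%.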